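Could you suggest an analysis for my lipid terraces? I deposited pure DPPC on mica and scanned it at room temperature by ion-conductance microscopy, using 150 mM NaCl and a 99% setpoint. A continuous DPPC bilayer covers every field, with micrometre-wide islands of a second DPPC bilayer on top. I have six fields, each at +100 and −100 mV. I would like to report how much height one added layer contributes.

You can read that directly from the images. Heights from this instrument become misleading when a feature and its surroundings carry different charges, as with lipid beside exposed mica. The pipette then keeps a different distance from each, and even the mean of opposite biases retains an error. Your islands and their surroundings are both DPPC, so the distances match and cancel.

Start by masking the islands and fitting a plane to the lower bilayer. Subtract that plane from the whole image. Exclude debris and island rims, where the pipette's width blurs the edge.

Next, make a height histogram for each scan and fit its two peaks. The step is the upper peak position minus the lower one. The two biases should agree within noise, so you can average them as repeat measurements of that field.

Finally, report the mean and standard deviation across the six fields, along with your imaging conditions. Describe the value as the height per added bilayer, which includes the thin water layer between the membranes. No charge modelling is needed.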